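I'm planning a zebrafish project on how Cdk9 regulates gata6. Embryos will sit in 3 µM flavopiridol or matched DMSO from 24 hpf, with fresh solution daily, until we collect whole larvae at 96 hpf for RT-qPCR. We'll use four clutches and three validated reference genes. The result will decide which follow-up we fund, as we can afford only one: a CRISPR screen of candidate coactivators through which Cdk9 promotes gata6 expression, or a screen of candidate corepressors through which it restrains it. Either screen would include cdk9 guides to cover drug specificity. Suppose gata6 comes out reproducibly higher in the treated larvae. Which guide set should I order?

The tempting reading is that inhibiting Cdk9 raises gata6, so Cdk9 restrains it and you want corepressors. That requires three days of flavopiridol to mean three days of reduced Cdk9 activity at this gene. Four clutches and matched DMSO handle clutch and solvent effects, and daily renewal limits drug decay. Inhibition of other CDKs is plausible, and your cdk9 guides would expose it, although only after you had bought the library.

But flavopiridol also does something else to Cdk9 itself. Much of the cell's P-TEFb is stored inactive with 7SK RNA and HEXIM, and blocking transcription releases that reserve. If inhibition is incomplete, Brd4 and other recruiters can deliver the freed kinase to responsive genes, some of which can end up above baseline. Larvae that survive until 96 hpf must still be transcribing, so yours would be under just this kind of prolonged, partial inhibition. Higher gata6 could therefore be an on-target rebound that depends on Cdk9 and its coactivators. I can't say that gata6 behaves this way, but your design cannot exclude it.

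The long exposure also changes the animal. Because gata6 is concentrated in the heart and endodermal organs, delayed development or a smaller brain and eyes could raise its share of whole-larva RNA, however stable the reference genes look. So there are two credible routes to an increase without any repression, set against Cdk9's well-established role in promoting elongation.

I would favour the coactivator set even if gata6 comes out higher. I'm confident that the 96 hpf increase alone can't justify corepressors, but only moderately sure that coactivators are right. Before paying, treat previously unexposed embryos for one to two hours and measure nascent gata6 with intronic primers, normalised to a spike-in added per embryo. I expect an early fall, in which case order the coactivator guides. Only a prompt rise in nascent transcript would move me to corepressors.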